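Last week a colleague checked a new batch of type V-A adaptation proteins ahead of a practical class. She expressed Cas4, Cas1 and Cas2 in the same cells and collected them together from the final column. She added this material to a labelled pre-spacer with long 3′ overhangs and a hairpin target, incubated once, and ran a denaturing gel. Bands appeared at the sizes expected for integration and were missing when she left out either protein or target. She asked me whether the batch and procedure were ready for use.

Bands like these arise when the overhangs are cut back and Cas1–Cas2 joins the shortened DNA to the target, making the labelled strand longer. That chain of events can break when type V-A proteins are purified individually and then mixed, because Cas1 can suppress cutting by Cas4. In that case, the pre-spacer needs to meet micromolar Cas4 before the other proteins arrive.

Her proteins, however, were made in the same cells and purified together. A complex prepared this way can support integration of untrimmed DNA in a single incubation, so her setup was appropriate and I see no reason to add a pretreatment. The dependence of the bands on both protein and target supports her reading of the gel.

I told her to go ahead. The class should combine complex, pre-spacer and hairpin in her buffer, incubate as she did, stop with EDTA and proteinase K, and run the same controls. Junction sequencing would be needed only if she wanted to go further and claim correct PAM removal or spacer orientation.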